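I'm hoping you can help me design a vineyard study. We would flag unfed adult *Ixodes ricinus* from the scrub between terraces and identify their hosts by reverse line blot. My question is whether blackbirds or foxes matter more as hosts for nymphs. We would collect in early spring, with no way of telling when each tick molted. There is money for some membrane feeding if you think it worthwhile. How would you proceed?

Larval-host DNA appears on the blots of some adult *I. ricinus* that were reared on membranes in the laboratory. A blackbird signal in your ticks therefore need not represent a nymphal meal. Don't count on winter to erase it, since the signal still occurs in such ticks many months after molting. Not every lab gets the same result, so spend the feeding money on testing your blot.

Raise one batch on chicken blood and then sheep blood, and a control batch on sheep blood throughout. Test adults both soon after molting and later.

Should chicken appear more often in the first batch, give up staging adult detections. Should it appear equally in both, track down contamination or cross-reacting probes and retest. Mostly empty lanes are inconclusive. Frequent sheep with no chicken supports nymphal calls within the conditions you tested.

If you lack that support, the first alternative I would try is examining birds and foxes for attached nymphs. Publish the vineyard blots as hosts used by larvae or nymphs, without choosing between them.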